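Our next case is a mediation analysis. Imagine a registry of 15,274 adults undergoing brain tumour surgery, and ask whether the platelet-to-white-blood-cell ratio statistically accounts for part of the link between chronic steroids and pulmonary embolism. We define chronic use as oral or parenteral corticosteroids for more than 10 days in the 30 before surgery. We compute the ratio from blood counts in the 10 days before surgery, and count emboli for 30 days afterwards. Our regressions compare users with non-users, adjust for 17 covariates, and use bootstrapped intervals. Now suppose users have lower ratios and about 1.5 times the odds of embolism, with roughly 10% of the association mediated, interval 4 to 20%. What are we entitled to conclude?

Mediation methods were built around experiments in which the exposure comes first, the mediator is measured next and the outcome follows. Your windows overlap, but the order largely holds. Anyone with more than 10 days of steroids must have started before the 10-day blood window, and emboli are counted after surgery.

The method also relies on a reasonably measured mediator, and a count up to 10 days old may differ from the value at surgery. However, steroid leukocytosis develops within hours to days and persists during treatment, and preoperative counts are often taken close to the operation. Random drift would usually shrink the mediated share somewhat. Manufacturing it would require sampling times tied to both steroid use and embolism risk, which nothing here suggests. Your question concerns the preoperative ratio anyway.

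The property a registry cannot guarantee is freedom from confounding. Tumour severity or steroid dose could influence both the ratio and embolism despite 17 covariates, and plausibly by enough to explain a small indirect effect. That limits a causal interpretation, but you asked about statistical accounting.

You can conclude that chronic steroid use is associated with about 1.5 times the adjusted odds of 30-day pulmonary embolism, and that a lower preoperative ratio statistically accounts for a modest part of this, about 10%, with 4 to 20% compatible with the data. Most of the association lies outside the measured ratio. This does not establish that the ratio causes emboli or that changing it would prevent them.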